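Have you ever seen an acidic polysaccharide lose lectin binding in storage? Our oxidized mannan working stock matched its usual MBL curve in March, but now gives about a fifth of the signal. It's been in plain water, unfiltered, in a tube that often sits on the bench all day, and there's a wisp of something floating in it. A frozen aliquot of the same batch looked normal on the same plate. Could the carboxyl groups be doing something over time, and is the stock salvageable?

Microbial growth is much the likeliest cause, given the wisp and the warm, unfiltered water. Microbes can degrade mannan, while carboxyl groups are fairly stable. They can form lactones if the solution is acidic, but that wouldn't explain the wisp. Your normal frozen aliquot clears both the batch and the assay.

I wouldn't salvage it, because filtering won't restore digested chains.

1. Discard the tube and replace the water used to make it.
2. Dissolve or dilute good material in sterile water, filter at 0.22 µm and freeze single-use aliquots at −20 °C.
3. Keep any working stock at 4 °C for about a week, adding 0.02% azide only if it won't reach cells or peroxidase.

For confirmation, look at the wisp under a microscope first. Recheck any results since March that relied on this tube.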